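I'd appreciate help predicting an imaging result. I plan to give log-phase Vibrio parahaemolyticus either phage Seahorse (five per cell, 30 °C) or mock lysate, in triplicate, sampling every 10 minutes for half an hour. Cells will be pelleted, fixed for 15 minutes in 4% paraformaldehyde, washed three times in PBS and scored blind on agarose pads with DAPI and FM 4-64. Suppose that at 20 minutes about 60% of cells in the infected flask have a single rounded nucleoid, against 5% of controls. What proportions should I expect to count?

A cell withdrawn at 20 minutes remains alive and infected until the fixative reaches it. It spends a few minutes being pelleted, becoming crowded and short of oxygen while the phage programme continues. Its effective sampling time is therefore slightly later than the label says. This would matter greatly if the rounded state lasted only a minute or two, or if most such cells lysed during the spin. A state occupied by 60% of cells at once, despite some spread in adsorption times, is unlikely to be so fleeting, and nothing given suggests that lysis is imminent. With a short spin, a modest shift is likelier than loss of the phenotype, although the 30-minute sample is more exposed to losses from lysis.

The cell then meets 4% paraformaldehyde, which stops metabolism within minutes and progressively crosslinks the proteins around its DNA. Fixation can alter nucleoid size and fine texture, and infected cells could conceivably respond differently from controls. To change the answer, however, it would have to disperse a large share of compact, rounded nucleoids or create them in cells that had none. Aldehyde fixation usually preserves differences this coarse. The mock cells undergo identical handling, so any general tendency to round the DNA would appear as a raised control count.

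By the time of the PBS washes, the cell is dead and crosslinked. The drop in salt that might stress a living Vibrio can no longer provoke an active response, and infection cannot advance on the pad. DAPI reports the preserved DNA shape, while FM 4-64 only needs to outline the cell.

The expected count at 20 minutes is therefore about 60% in infected samples and about 5% in controls. With 200 cells scored per sample, counting error alone would give rough ranges of 53–67% and 2–8%, with some further variation between flasks.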